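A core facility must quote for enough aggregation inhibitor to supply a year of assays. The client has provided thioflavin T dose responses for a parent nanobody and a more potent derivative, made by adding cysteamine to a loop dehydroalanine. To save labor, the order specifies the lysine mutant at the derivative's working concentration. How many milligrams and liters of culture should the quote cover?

The working concentration was measured on protein that passed through dehydroalanine. That intermediate has a planar alpha carbon, so thiol addition creates two epimers.

Suppose their effects add at low dose. With D fraction f, potency is a = f·aD + (1 − f)·aL. Encoded lysine resembles only the L component, and measuring a does not determine aL, which could be near zero. Chemistry might also alter the loop. Neither explanation is established, and no dependable correction factor exists. The client's data therefore cannot set the mutant's dose.

Quote for the chemical derivative instead. The required milligrams are m = C × V × M × 1,000, with its working concentration C in mol/L, total assay volume V in liters, and molar mass M in g/mol. Culture volume is m/(Y × r), where Y is cysteine precursor yield in mg/L and r is fractional recovery after modification. Include reagents and an activity assay for each batch.

Requote for lysine only if it matches the derivative's dose response and mechanism when tested alongside the parent and chemically treated mutant.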